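How can something change sharply while its measurement stands still?

Consider bacteria growing in a plastic well. They form a ring at the air surface and a film on the bottom, and the standard assay dissolves the stain from both. Respiration without oxygen can boost the bottom film, but a heavy ring leaves the total looking much the same.

Psychologists face something similar when people seek rewards after watching someone else try. With the demonstration hidden, a minority reproduce it exactly, mistakes and all, and nobody knows why. Averaging turns this striking behaviour into apparent mild forgetfulness. In each case, the parts that stay the same water down the part that changes.

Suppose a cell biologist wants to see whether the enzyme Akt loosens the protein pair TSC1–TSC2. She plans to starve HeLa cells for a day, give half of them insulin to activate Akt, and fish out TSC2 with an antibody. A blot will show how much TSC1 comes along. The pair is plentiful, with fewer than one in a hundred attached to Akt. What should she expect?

She should expect two bands that look alike. The unattached pairs are her bacterial ring, or her ordinary searchers, and they provide nearly all the signal. Insulin roughly halves the TSC1 found with Akt, although the evidence is mainly approximate blots. Half of less than one percent is invisible, so she could wrongly decide that nothing happens.

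She cannot inspect her two populations by eye, but an antibody can separate them. She should fish out Akt itself and measure the proportions of the two proteins caught with it. That takes milligrams of cell extract, an antibody recognising both active and inactive Akt, and an irrelevant antibody to reveal background. The sign of altered pairs is less TSC1 per TSC2 after insulin, while TSC2 per Akt stays level.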